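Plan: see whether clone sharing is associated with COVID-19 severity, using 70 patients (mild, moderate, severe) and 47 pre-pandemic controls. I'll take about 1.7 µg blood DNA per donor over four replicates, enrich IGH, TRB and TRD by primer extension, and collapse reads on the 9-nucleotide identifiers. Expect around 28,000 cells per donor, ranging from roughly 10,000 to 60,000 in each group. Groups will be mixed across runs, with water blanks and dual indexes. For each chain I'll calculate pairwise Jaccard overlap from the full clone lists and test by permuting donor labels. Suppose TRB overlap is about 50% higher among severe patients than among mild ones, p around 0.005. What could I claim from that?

A T cell waiting in a blood tube may change its transcription, but its rearranged TRB locus stays the same, and it will not divide appreciably before extraction. Each template therefore still records a cell present at sampling. Later, that molecule could be assigned to the wrong donor, but mixed runs, dual indexes and blanks make contamination confined to severe patients unlikely.

Its chance of being sampled matters more. In sparse repertoires, Jaccard overlap rises roughly in proportion to clone-list size, so severe patients would need lists roughly 50% longer to produce this result artificially. Expected cell yields are similar across groups, and donor-level permutation accommodates chance imbalance. Severe disease also tends to bring lymphopenia and clonal expansion, which shorten TRB lists and would generally reduce overlap. Subsampling to equal clone numbers would readily confirm this.

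The result would support the claim that TRB clone sharing is associated with severity in this cohort, being about 50% higher among severe than mild patients, and it would survive correction for three chains. Report the absolute overlaps and the control value alongside it. It would not establish that the shared clones recognise SARS-CoV-2 or cause severe disease, and age or shared HLA types could contribute to the association.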